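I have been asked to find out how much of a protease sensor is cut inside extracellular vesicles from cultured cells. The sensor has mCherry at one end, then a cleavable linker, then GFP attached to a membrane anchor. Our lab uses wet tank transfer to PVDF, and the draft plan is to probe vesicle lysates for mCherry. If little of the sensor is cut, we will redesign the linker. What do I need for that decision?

A redesign would rest on the absolute extent of cleavage, so I need to know whether the bands represent it fairly. Product over product plus uncleaved signal, P/(P + U), assumes equal recovery and equal signal per molecule. For mCherry–YFP reporters in lysed virus particles, the anti-mCherry fraction is several-fold below the anti-GFP fraction, and transfer-free imaging of mCherry release sides more with the higher figure.

That is known for one design and antibody pair, using semi-dry transfer to nitrocellulose. Whether it carries over to my sensor on PVDF isn't established, so I will neither assume that our tank avoids it nor import a correction factor.

First I will run a partly cut vesicle lysate in duplicate lanes, probing one for mCherry and one for GFP. I will compare P/(P + U) with no bands saturated. Since one cut gives one of each piece, a far lower mCherry result would mean that I have the same discrepancy.

Next I want evidence that bypasses the membrane transfer, since matching blots could both under-detect their fragments. I will permeabilize vesicles and image mCherry release, making sure that the anchor retains uncut sensor, because the assay depends on that. I will read this beside the anti-GFP blot.

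Should we need an absolute value from anti-mCherry, the first thing to try is a pair of equimolar standards, one fully cut and one uncut, blotted with the samples. I would take k = P(fully cut)/U(uncut) and calculate P/(P + kU), which holds only if k stays constant.

Meanwhile, I will use raw mCherry ratios for broad comparisons among identically blotted preparations, allowing that they may be far too low. I will recommend a new linker only if the GFP side and the transfer-free measurement also point to little cutting.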